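In excised mouse cochlea under two-photon imaging, tissue with no calcium indicator can brighten transiently, both spontaneously and after laser ablation. Anyone who identifies calcium signals by time course and pharmacology risks counting this light as calcium. The damage response lasts about a minute, much like averaged GCaMP responses. Evidence from wholly indicator-free animals is thin, but non-neuronal tissue also commonly brightens where only neurons express GCaMP.

The purinergic blocker PPADS reduces this activity, although its effect isn't established for the immediate post-ablation response or for adults specifically. The source of the light is uncertain. Supporting cells may shrink and alter the tissue's optics, or endogenous fluorescence may change. In any tissue, an intrinsic optical signal driven by the same pathway as calcium can share its timing and drug sensitivity.

The brightening occurs before hearing onset, in all cochlear turns and after noise trauma. In adults it mainly follows damage and is smaller, less frequent and mostly in the outer hair cell region. It appears at 920 nm with settings used for GCaMP6f, but different optics or a brighter indicator may change how much it matters.

With a similar preparation, check once by default. Ablate several sites in about three age-matched, indicator-free animals at your usual settings. Run your normal analysis and compare the raw fluorescence change with that in indicator-positive tissue. Recheck when the optics, age or preparation change.

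A workable way to obtain separate traces is to confirm expression by GFP immunostaining, then outline expressing cells and diffuse patches separately on standard-deviation projections. Don't assume that this removes intrinsic brightening from the cellular regions.

Test PPADS within each cochlea, because pooling across animals can hide its effect. Ablate once without drug, then in 100 µM PPADS at a fresh site tens of microns apical to the first, and run drug-free pairs too. This costs two lesions per cochlea and does not identify the source of the light.

The usual reading is right for bright transients that follow expressing cells' outlines while equally damaged non-expressing neighbours stay flat. The source is also irrelevant if you claim only that the tissue reacts to damage. For dim or diffuse signals, let the indicator-free control decide. If its brightening is negligible, proceed as usual. If it is appreciable, include indicator-free tissue in every condition, including drug treatments, analyse only verified expressing cells, and attribute only the clear excess to calcium.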